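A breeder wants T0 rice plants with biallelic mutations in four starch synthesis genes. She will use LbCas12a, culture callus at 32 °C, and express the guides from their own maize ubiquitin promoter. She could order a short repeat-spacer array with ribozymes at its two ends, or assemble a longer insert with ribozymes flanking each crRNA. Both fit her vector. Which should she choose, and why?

The options differ in whether they retain parts that seem to duplicate something the system already does. Removing such parts is harmless only if the stripped-down whole performs as well, and a list of each component's abilities cannot establish that.

The apparent duplicates are the internal ribozymes, since Cas12a processes arrays itself. Yet in stable rice transformation, the short design can leave most lines without biallelic edits at one or more targets, even under a strong dedicated promoter. This is an empirical finding with no established cause. The breeder could save days of cloning and lose months regenerating partial mutants.

She should choose the longer insert. Combining a separate Pol II cassette with ribozymes around every guide can give nearly complete biallelic editing at four sites, whereas either feature alone falls short. She should join four hammerhead-crRNA-HDV units by Golden Gate assembly and keep the nuclease on another strong Pol II promoter. Not every laboratory finds the same ranking, so before adopting it routinely she should compare the designs with identical spacers in 30 or more independent lines each, sequencing to find the share biallelic at all four genes.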